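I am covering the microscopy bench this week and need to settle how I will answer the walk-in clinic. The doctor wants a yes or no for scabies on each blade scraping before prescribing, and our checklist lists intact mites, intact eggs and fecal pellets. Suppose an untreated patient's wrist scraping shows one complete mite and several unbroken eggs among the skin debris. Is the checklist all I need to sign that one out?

The slide that would worry me with this checklist is one holding only bits of mite or eggshell. Something like a third of human scrapings with scabies material can have such bits without any whole mite or egg. Unless there are also pellets, a strict reading of our list calls them negative. If I were about to issue a negative, or to work out the clinic's positivity rate, I would want to know how we handle those pieces.

But this slide has a complete mite on it, and the eggs would be enough even without the mite. It meets the checklist twice over. Finding a stray leg or half a shell in the debris could only add to evidence that is already sufficient, and finding none would take nothing away. The doctor is not asking for a count, so sorting the debris or calling over a second reader would just delay the prescription.

I'll tick mite and eggs on the usual checklist and send the result as positive.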